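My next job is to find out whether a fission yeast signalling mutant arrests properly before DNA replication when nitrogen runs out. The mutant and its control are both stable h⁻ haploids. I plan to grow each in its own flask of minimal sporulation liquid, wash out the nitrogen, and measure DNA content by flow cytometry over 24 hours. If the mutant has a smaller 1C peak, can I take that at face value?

These histograms arise because growing fission yeast spends most of its cycle in G2, giving a 2C peak. When nitrogen is removed, cells divide with little growth and accumulate in G1, so a 1C peak appears.

I would be wary if I were starving ade6-complemented h⁺/h⁻ diploids to follow meiosis. Those can include cells that mate or fail to express both mating types, probably through mat1 instability, and a partial effect would call for nonswitching H1Δ17 parents with double antibiotic selection.

But each of my flasks holds one stable haploid mating type. There is no mat1 heterozygosity to lose and no partner to fuse with, and G1 arrest does not require entry into meiosis. The usual analysis applies.

I will start independent cultures at matched densities, wash them three times, and sample both strains at the same times. After fixing, digesting RNA and staining, I will exclude clumps and look under the microscope for unseparated cells. If the mutant's 1C fraction among single cells stays reproducibly lower, I will conclude that its G1 arrest is impaired.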